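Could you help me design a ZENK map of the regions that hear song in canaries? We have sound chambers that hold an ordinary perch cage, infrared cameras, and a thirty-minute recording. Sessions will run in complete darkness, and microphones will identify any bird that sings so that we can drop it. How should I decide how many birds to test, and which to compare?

Most people would worry about birds singing back, but your microphones cover that. My concern is that your subjects remain free to react in other ways that feed the same measurement. Whenever that happens, the group doing more of the incidental thing seems to have more of the property under study. In learning tasks, for instance, picking the poorer option is scored as exploration. Once rewards reverse, people who simply cling to their old favourite look adventurous.

Your equivalent of habit is hopping. It induces ZENK in tissue around the song nuclei, and playback can provoke it in half or more of zebra finches, even with no light. I suspect canaries react too, in which case song versus silence would add movement areas to your auditory map.

Settle that with a filmed pilot, noting the fraction that remain awake, silent and nearly motionless. Divide your target by that fraction: if a third qualify, six listeners require about eighteen birds. In the experiment, have someone blind to treatment count hops, steps and wing movements during the session and the previous hour. Set a cutoff from resting controls before anyone sees sections, and let it decide inclusion in both groups. Keep the movers as a separate group, and call a region hearing-responsive when still listeners exceed still controls.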